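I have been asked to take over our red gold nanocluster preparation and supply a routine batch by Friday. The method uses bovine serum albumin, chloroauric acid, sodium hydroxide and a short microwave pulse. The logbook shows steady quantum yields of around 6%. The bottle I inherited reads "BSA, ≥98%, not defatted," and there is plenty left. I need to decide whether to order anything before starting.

The usual approach is to take a high-purity albumin and use it as supplied, which can cost some brightness if that grade has also been defatted. Bound fatty acids modestly improve the emission, and with stripped protein I would add six equivalents of palmitic acid to gain about a quarter.

My bottle, however, still has its fatty acids. It also meets the 98% purity level, which matters more. Extra palmitic acid has no established benefit for this grade, and the logged yields are about what I should expect. I will order nothing and follow the existing method.

I will combine 1 mL of 40 mg/mL BSA and 1 mL of 10 mM chloroauric acid, mixing for 90 seconds. Next come 0.2 mL of 1 M NaOH, 90 seconds of stirring, 10 seconds at 150 W and a 20-minute rest. Because refrigerated clusters brighten for roughly four days before fading, I will measure mine at the same age as the logged batches.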